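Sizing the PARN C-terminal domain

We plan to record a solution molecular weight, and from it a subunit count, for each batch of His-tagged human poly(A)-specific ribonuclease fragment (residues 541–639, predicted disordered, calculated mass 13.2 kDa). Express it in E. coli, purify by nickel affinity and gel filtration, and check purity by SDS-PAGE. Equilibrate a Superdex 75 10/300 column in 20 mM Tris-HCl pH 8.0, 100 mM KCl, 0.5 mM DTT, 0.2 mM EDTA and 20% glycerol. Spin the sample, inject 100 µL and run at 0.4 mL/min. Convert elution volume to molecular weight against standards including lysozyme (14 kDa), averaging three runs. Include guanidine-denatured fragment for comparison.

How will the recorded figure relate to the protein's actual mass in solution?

Let's start with what the column senses, which is hydrodynamic size. A folded 13 kDa protein has a radius of roughly 1.8 nm, whereas a disordered chain of that mass is nearer 2.5–3 nm. We need only about a 26% increase in radius to double the apparent mass, so shape easily changes our subunit count.

Could the other ingredients cancel that? Glycerol favours compact conformations, KCl screens charge repulsion, and the His tag may tighten the chain slightly, but together they are unlikely to make it globular. Tris, DTT and EDTA should barely affect its size, with the latter two discouraging disulfide or nickel bridging. Spinning removes only large aggregates. Our basic fragment might stick weakly to the resin and elute later, but 100 mM KCl limits this, and any retardation of lysozyme biases the calibration the other way. The guanidine sample cannot correct the figure, because the protein leaves the denaturant behind on this column.

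We should therefore expect a reproducible overestimate, roughly 25–40 kDa for a 13.2 kDa monomer, falsely suggesting a dimer or trimer. We can record elution volume or Stokes radius for batch consistency, but should take mass and subunit count from SEC-MALS or sedimentation equilibrium.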